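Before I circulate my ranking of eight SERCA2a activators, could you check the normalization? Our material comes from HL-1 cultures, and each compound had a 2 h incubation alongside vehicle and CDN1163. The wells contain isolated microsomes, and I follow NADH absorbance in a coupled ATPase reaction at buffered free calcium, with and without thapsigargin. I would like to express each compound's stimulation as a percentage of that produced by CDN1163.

Rejecting CDN1163 as the reference would be a mistake here. It becomes questionable in intact cells challenged with caffeine, where it can slow calcium clearance and may inflate the fluorescence peak. You are measuring ATP turnover in microsomes at buffered calcium, so extrusion from a cell contributes nothing to your signal.

Go ahead as planned. Subtract the matching thapsigargin rate from each rate, then calculate 100 × (compound − vehicle) / (CDN1163 − vehicle). State the reference concentration and label the ranking as biochemical, since the order in cells may differ.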